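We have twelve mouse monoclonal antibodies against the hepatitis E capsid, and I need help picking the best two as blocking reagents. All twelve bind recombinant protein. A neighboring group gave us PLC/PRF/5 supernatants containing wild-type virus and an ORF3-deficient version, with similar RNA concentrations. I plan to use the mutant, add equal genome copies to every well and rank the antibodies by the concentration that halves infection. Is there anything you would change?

The most important change is to remove the mutant's envelope. Although ORF3 normally drives envelopment, PLC/PRF/5 cells shed membrane-covered particles without it. Even your best antibody could appear inactive because it never touches its epitope.

Combine 900 µL of clarified supernatant with 100 µL of 10% (w/v) sodium deoxycholate in water. After 2 hours at 37°C, centrifuge for 10 minutes at about 3,300 × g in a 50 kDa polyethersulfone concentrator and save the retentate. Make sure your cells tolerate a medium-only preparation, and add buffer washes if they do not.

Then set the dose from a fresh focus titration. Genome copies mislead because the mutant needs roughly five times as many per focus as wild type.

This behavior has not been established across strains, so first test known positive and negative sera on treated and mock-treated portions. Once the positive gives a clean curve on treated virus, try fourfold antibody dilutions with about 100 focus-forming units for 1 hour at 37°C. Rank the clones by their 50% inhibitory concentrations, stating that these apply to stripped particles.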